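How can two sensible test conditions both miss a difference? I've been reading about proteins held in membrane rafts. Cold detergent leaves even weakly held protein insoluble, while warm detergent releases even tightly held protein. Only in between, starting near 20°C, do weakened and normal attachment part company. What I take from this is that a test discriminates over a limited stretch, with everything beyond either end looking alike.

Now for my own job.

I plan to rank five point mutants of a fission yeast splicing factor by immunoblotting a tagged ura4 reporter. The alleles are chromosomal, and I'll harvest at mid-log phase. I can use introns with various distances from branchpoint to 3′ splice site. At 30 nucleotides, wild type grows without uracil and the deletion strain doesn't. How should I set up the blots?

I would be carrying a condition from one test into another, and two tests needn't have their useful stretches in the same place. One that is satisfied by very little tops out where another is barely starting.

Growth is my cold extraction, since even feeble splicing passes. Blotting the 30-nucleotide reporter would be my warm one, since even wild type makes hardly any full-length protein. All five alleles could look alike, and I'd lose the ranking. Unlike the raft workers, I have two assays to tune.

So I'll keep a weak reporter for plates and find an intermediate one for blots. I'll try 12, 16, 21 and 30 nucleotides in wild type and the deletion, by both methods. For ranking, I'll take the construct, probably near 21, with a solid wild-type band and a clearly reduced deletion band, even if both strains grow on it.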